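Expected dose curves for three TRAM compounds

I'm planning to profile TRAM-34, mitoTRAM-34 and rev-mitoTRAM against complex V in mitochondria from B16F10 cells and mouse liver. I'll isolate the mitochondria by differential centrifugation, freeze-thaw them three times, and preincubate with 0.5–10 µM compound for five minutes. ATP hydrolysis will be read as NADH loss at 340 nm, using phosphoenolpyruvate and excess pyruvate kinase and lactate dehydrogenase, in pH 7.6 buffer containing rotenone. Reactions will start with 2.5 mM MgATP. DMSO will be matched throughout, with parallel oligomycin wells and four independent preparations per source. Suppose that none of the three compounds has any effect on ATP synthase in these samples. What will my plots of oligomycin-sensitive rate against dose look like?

You will get three essentially flat, overlapping lines at about 100% of the DMSO control from 0.5 to 10 µM, with ordinary replicate scatter and no IC50 to fit. Liver and B16F10 mitochondria may differ in absolute rate per milligram of protein, but each will be flat at its own level.

The oligomycin-sensitive rate reports ATP hydrolysis by complex V, which you have supposed is unaffected. A false downward slope could arise if the compounds inhibited pyruvate kinase or lactate dehydrogenase, but both are in excess, so even partial inhibition would leave ATP hydrolysis rate-limiting. They would have to lose most of their activity, and there is no particular reason to expect that at 10 µM or less.

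Freeze-thawing leaves the membranes leaky, so there is no sustained potential to concentrate the cationic derivatives or for them to dissipate. Rotenone blocks NADH oxidation through complex I, subtracting the oligomycin wells removes other ATPases, and matched DMSO keeps any solvent effect constant across doses.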